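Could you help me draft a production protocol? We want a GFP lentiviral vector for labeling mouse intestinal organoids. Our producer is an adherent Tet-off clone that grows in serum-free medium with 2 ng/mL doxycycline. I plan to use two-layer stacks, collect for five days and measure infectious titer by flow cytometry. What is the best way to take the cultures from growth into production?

Test whether you need the customary rinse before writing it in. Clearing out doxycycline sounds helpful, yet for a GPRTG pool making a WAS vector in stacks, with serum and 1 ng/mL doxycycline, rinsing reduces total yield and makes it less repeatable. Changing the medium is sufficient there. Whether that carries over to your clone, transgene, medium and higher dose is an open question.

1. Seed six of your two-layer stacks from one suspension and grow them identically.
2. At induction, rinse three and simply drain the other three. Fill all six with doxycycline-free medium.
3. Change the medium daily, measuring titer and detached cells each day through your fifth harvest. The counts will show whether rinsing costs you cells.
4. For each stack, multiply each harvest's titer by its volume and sum the five values.

Judge by those sums, because an early lead may not last. If the rinsed stacks are ahead in cumulative yield at harvest five, keep the rinse. Otherwise, leave it out of your protocol.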